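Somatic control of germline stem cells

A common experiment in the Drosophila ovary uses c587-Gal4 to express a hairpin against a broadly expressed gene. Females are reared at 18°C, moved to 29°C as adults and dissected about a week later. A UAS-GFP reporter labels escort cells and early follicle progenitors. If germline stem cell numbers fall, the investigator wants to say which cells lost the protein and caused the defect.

Include cap cells in the expected knockdown, although they show no GFP. A strong hairpin should deplete escort and early follicle cells and leave cap cell protein reduced or undetectable, even after cool rearing. Probably, Gal4 activity too weak for visible GFP still makes enough hairpin, and larval c587 activity may contribute. Germ cells should be spared. The terminal filament presumably is too, but this is unverified.

The evidence is qualitative and covers few proteins, and weak hairpins or stable proteins may spare cap cells. Therefore, stain for the target under the exact phenotyping schedule. Identify cap and escort cells independently of Gal4, using PZ1444, position and shape. For each cell type, divide background-subtracted knockdown intensity by background-subtracted intensity in the same type in controls. Use germ cells as a staining reference if they express the target, and never use cap cells. Repeat with independent hairpins, and stain before the shift.

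If cap cells are depleted, stem cell loss could originate in cap cells, escort cells or both. Distinguishing these requires another driver or cell-specific rescue, validated by staining.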